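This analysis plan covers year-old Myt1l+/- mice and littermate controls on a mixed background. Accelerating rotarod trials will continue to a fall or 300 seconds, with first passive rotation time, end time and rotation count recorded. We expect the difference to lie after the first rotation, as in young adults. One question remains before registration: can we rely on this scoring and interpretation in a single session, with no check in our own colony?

A single session could miss the gap, and assuming that it comes late could conceal an earlier deficit. The late pattern is established in young adults on C57BL/6N, where it is clearer on day two. It needs checking at our age and background.

We will retain the scoring, since stopping at a rotation can miss a difference and falls alone cannot locate it. Our check will comprise three trials per day for two days, separated by at least 60 minutes. Rotation-free trials will be flagged and will contribute their end time to both endpoints.

Genotype differences will be estimated for each endpoint and day, accounting for repeated trials. Equal differences will be assigned to the period before clinging, and any additional fall-time difference to the period after. The first phase will be declared unaffected only if its confidence interval excludes our prespecified meaningful deficit.

Weight will be suspected if a late gap vanishes in same-sex, similar-weight comparisons. A persistent gap will trigger grip and beam testing before any causal statement. We will register the two-day design.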